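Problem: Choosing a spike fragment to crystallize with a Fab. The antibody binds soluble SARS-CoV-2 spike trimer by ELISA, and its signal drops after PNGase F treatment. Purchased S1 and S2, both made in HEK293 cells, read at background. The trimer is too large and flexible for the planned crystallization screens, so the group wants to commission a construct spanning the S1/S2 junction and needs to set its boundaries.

No individual domain was tested. An antibody can miss S1 yet bind strongly to a domain inside it, even from the same host. How often is unknown, so before commissioning anything, run purchased N-terminal and receptor-binding domains beside the trimer and subunits.

If one binds, remove each of its N-glycosylation sites separately, including those carrying complex glycans, and titrate. Repeat the mutations that weaken binding, singly and together, in soluble trimer. Commit to crystallizing that domain once trimer binding also falls. Otherwise, your structure could show a contact that the intact protein does not need.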